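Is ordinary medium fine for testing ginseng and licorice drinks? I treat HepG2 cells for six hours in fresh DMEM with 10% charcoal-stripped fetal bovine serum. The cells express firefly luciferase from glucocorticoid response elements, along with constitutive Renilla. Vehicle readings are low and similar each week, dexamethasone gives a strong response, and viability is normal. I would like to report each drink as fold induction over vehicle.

**Best answer:** Yes, carry on in your medium.

The time to worry about fresh DMEM is when you are measuring aryl hydrocarbon receptor (AhR) activation. The medium can stimulate that receptor by itself, sometimes a few hundredfold over saline despite dark storage, and fetal bovine serum cuts the effect by an inconsistent amount. Brief AhR treatments are therefore better performed in phosphate-buffered saline or pure adult human serum, although the two can rank agonists differently.

Your luciferase is controlled by glucocorticoid response elements, so it reports on a different receptor. Your quiet, repeatable controls fit with that. Moving to saline would deprive the cells of nutrients and risk detachment for no clear gain.

Keep water and solvent equal across wells, and run the drinks, vehicle and dexamethasone at least in triplicate. Take the firefly-to-Renilla ratio for every well and divide it by the average ratio of that plate's vehicle wells. Repeat on separate days, then present the fold inductions with their spread, just as you intended.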